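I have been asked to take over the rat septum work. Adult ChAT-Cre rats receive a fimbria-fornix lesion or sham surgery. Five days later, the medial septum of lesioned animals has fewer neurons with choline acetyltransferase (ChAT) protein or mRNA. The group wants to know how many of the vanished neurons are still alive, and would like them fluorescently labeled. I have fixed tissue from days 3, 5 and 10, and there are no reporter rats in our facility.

My first thought was that a Cre-dependent virus would be useless once ChAT shut off. But recombination depends on Cre protein, which might linger or be replenished by transcription below our detection limit. I need to look at Cre directly. The evidence I know concerns neonatal mouse cortex, so I cannot assume it transfers to injured adult rats.

I will start with age-matched shams and measure the fraction of Cre-positive cells expressing ChAT. That tells me how specific this driver normally is.

Next comes the deciding measurement. At each stored time point, I will stain lesioned and sham sections for Cre with ChAT protein, and other sections for Cre with ChAT mRNA. For every rat, I will divide Cre-positive, ChAT-negative cells by all Cre-positive cells. A raised fraction with preserved Cre totals marks a usable injection day. Falling totals could mean either Cre loss or death. If no day works, I will label before the lesion.

On a usable day, I will inject new animals with a Cre-dependent fluorescent herpes simplex vector and collect about three days later. AAV takes weeks to peak, which is too long for this question.

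My population is whichever transduced cells had enough Cre between injection and collection. I will count them all, then classify them by ChAT and other transmitter markers. Throwing out ChAT-negative cells would discard the survivors I was asked to find. I cannot tell from that final stain when any one cell lost ChAT.

Cre-negative rats will reveal leak, while apoptosis staining and total neuron counts will address death.

Finally, I will take labeled, ChAT-negative cells in lesioned rats, subtract the sham count, and divide by labeling efficiency, estimated as the labeled fraction of Cre-positive cells. I will compare that with the drop in ChAT-positive cells in the same region. Any gap could include living cells that escaped labeling, so I will not call it death without independent evidence.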